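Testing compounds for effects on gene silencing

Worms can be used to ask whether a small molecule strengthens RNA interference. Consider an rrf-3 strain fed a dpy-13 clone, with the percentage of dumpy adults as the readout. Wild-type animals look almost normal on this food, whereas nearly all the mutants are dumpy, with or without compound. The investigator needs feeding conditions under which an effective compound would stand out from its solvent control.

The customary twofold dilution series can jump straight over the useful range. A weak clone may push even sensitive worms barely past a phenotypic threshold, so a third less RNAi culture can nearly abolish the response. Instead, blend it with equally dense vector culture to 100%, 85%, 75%, 67% and 50% of total volume. Test compounds at the strongest blend giving about 5–20% dumpy solvent controls, because a low baseline suffices to reveal enhancement. This spacing rests on limited evidence from another clone, so pilot it, extending downward only if penetrance remains high.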